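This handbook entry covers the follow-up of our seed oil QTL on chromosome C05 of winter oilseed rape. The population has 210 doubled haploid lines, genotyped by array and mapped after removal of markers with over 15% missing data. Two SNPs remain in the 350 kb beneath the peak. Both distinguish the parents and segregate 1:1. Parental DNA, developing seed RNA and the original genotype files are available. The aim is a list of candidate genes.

The two SNPs are the survivors of a missing-data filter in an allopolyploid. If one parent carries duplicated A sequence in place of this C segment, the filter will have removed the probes reporting the loss. The survivors may simply read the homoeologue as another allele. Complete steps 1 and 2 before ordering C-specific primers.

1. Arrange all original markers by physical position. Seek a run that fails in one parent and the same half of the lines, even if a few working markers interrupt it. Compare oil content between lines with and without the block to connect it to the trait. Scattered failures more often mean poor DNA or probe mismatches.

2. Amplify both homoeologues with one primer pair flanking diagnostic bases, and Sanger sequence the products. Both parents should give a band, which avoids interpreting an empty lane. Double peaks show both copies, and A-only peaks suggest C is missing.

3. Map roughly tenfold long-read coverage to a contiguous assembly, preferably the other parent's. Exclude secondary alignments, which blur the subgenomes. Divide regional depth by the chromosome mean. C and A values near 0 and 2 indicate replacement, while 0 and 1 indicate deletion. Normal depths and normal marker calls permit ordinary allele comparison.

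4. Cut border-spanning reads into 15-mers and discard those common to A and C, since only the others locate the switch. Verify both junctions by PCR and sequencing. Adopt one for genotyping after validating the assay on known heterozygotes.

5. Record all lost, duplicated and interrupted genes. Search the sequence directly, as annotations can miss homoeologues. Compare sequence and seed expression for each copy, because the total can rise despite a loss. Many genes change together, so causation needs functional tests.

The probe explanation is inferred from limited evidence, and its frequency is unknown. Let these checks decide each case.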